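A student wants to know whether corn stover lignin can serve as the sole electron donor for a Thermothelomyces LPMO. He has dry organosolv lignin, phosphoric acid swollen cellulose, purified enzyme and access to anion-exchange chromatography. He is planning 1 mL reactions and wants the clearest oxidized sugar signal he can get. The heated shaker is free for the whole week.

Most people would first shake the lignin and cellulose in warm buffer for a day, hoping to draw out reducing compounds before adding enzyme.

**Question 1. Why might that disappoint him?**

Small soluble phenolics do appear to move electrons from lignin to the enzyme. Nevertheless, this treatment can lower the yield even when the tube keeps all its contents. Whether the lignin or the cellulose changes is unknown. Separating soaked lignin is no remedy, since he should expect limited activity from the liquid and only traces from the washed solid.

**Question 2. What should he do, step by step?**

Above all, he should bring fresh lignin, cellulose and enzyme together at one time.

1. He weighs 10 mg of lignin per tube and leaves it dry and unwashed.
2. He waits until the enzyme is ready, rescheduling the entire setup if necessary.
3. He adds 20 mg of cellulose on a dry basis, pH 5 buffer and 0.5 mg of enzyme to make 1 mL, keeping the gap between wetting and enzyme brief and uniform.
4. He prepares a blank without enzyme, a blank without donor and a reference with 1 mM ascorbate.
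5. He shakes the complete suspensions for 24 hours at 50 °C, adjusting conditions if his enzyme requires it.
6. He looks for oxidized sugar peaks above both blanks, expecting ascorbate to give more product and some extra peaks.

**Question 3. How can he tell whether a delay is tolerable?**

He has to test it, because the evidence is slight, laboratories report differing outcomes, and shorter or colder waits are untested. He runs delayed and immediate assemblies in replicate, with equal incubation after enzyme addition, and uses their oxidized peak areas to calculate:

R = (delayed area − its blank) / (immediate area − its blank).

He allows the delay only if R is close to or greater than one.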